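Dear student,

It is tempting to blame shallow sequencing when the program SOAPdenovo-Trans assembles few genes from gently trimmed RNA reads. But trim harder, discarding data, and it can find many more. The gentle treatment that serves a rival program, Trinity, probably leaves errors that this one handles badly.

You might likewise blame a poor differentiation when lung cells made from stem cells lose their markers in a comparison with primary cells. If both were given the fibroblasts that primary cells require, that company itself drives the loss. In each case, a treatment borrowed from one candidate gets mistaken for a weakness in the other. This brings me to your plan.

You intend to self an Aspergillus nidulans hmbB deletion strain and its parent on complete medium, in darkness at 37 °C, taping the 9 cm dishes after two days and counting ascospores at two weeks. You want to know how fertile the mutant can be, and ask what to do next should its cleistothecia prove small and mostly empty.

Your borrowed treatment is the tape. The parent accepts it as Trinity accepts light trimming, while the mutant suffers, and you could report a capacity hundreds of times too low. The trimming story misleads in one respect, however: greater stringency is no cure here. Sealed plates and ordinary unsealed ones both give stunted bodies, so the mutant probably needs oxygen restriction somewhere between them.

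I would pour 40–45 mL per dish for both strains and leave them unsealed throughout, keeping the other two formats for comparison. Let the colonies have free margins, because the few normal-sized cleistothecia appear there, and count these apart from the miniatures. Extend your timetable too, with separate plates for two, four and six weeks. Abundant spores take four to six weeks, and viability dwindles to nothing meanwhile, so make four weeks your main harvest.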